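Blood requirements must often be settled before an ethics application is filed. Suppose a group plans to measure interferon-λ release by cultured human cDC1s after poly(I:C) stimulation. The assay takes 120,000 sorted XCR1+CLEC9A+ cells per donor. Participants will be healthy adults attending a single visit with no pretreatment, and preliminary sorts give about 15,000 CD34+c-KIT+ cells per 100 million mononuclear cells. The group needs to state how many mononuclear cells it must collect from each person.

Base the estimate on a pilot in which progenitors go directly onto human bone marrow mesenchymal stromal cells (MSCs) mixed with OP9-hDLL1. The culture choice can shift the answer about tenfold. Yields borrowed from cord blood protocols mislead, since unmobilized adult cells can remain static in cytokines and grow sparsely on OP9/OP9-hDLL1. With MSCs, total expansion is on the order of 100-fold, and cDC1-like cells make up more of the harvest.

1. Detach the feeders using 0.05% trypsin a day in advance. Irradiate at 16 Gy for MSCs and 30 Gy for OP9-hDLL1.
2. Fill round-bottom 96-well plates with 2,250 MSCs and 750 OP9-hDLL1 per well, in IMDM with penicillin, streptomycin, 10% fetal calf serum and 50 µM β-mercaptoethanol.
3. Allow 24 hours for attachment, wash gently, and introduce 1,000 unexpanded CD3−CD19−CD34+c-KIT+ cells per well.
4. Provide FLT3L at 100 ng/mL, along with GM-CSF, SCF and TPO at 5 ng/mL apiece, IL-7 at 1 ng/mL and M-CSF at 0.5 ng/mL.
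5. Feed every six to seven days by replacing half the volume with fresh cytokine medium.
6. Sample from day 14 to day 21 and select the best day. Record XCR1+CLEC9A+ cells per input progenitor and the fraction recovered by sorting.
7. Calculate progenitors required = target cells ÷ (gated yield × recovery).

For illustration, assume a gated yield of 10 and a recovery of 0.5. The group would need 120,000 ÷ 5 = 24,000 progenitors, which means 24 wells and 160 million mononuclear cells. A tenfold lower yield would demand 1.6 billion.

Do not substitute the broad cDC1-like yield, which is several dozen per progenitor, because only some of those cells meet the stricter gate. These conditions rest on limited evidence, and outcomes elsewhere are inconsistent. Include several donors and an OP9/OP9-hDLL1 arm in the pilot before committing to a figure.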